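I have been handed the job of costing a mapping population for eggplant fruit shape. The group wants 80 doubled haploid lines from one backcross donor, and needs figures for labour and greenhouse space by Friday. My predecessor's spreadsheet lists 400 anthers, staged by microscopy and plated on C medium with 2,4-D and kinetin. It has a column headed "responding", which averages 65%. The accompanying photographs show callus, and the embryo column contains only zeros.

I cannot budget from that 65%, because it counts callus. My embryo yield is zero, and multiplying the anthers is unlikely to rescue it. Since staging was checked, I suspect the medium before the donor.

My first budget item will therefore be a pilot, with three sets of 15 anthers on C and three on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. I will chill the buds at 4 °C for a day, give the cultures eight dark days at 35 °C, and then use 25 °C with 16 hours of diffuse light. Direct embryos could appear within a month. Experience with this recipe covers only one family, so Friday's figures must be provisional.

Afterwards I can divide the embryos required by normal embryos per plated anther. If roughly two in five embryos survive to acclimatisation, 80 plants need about 200 embryos. That is a minimum, as most plants will probably be haploid and need doubling, with further losses. I will also budget for flow cytometry and markers heterozygous in the donor.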